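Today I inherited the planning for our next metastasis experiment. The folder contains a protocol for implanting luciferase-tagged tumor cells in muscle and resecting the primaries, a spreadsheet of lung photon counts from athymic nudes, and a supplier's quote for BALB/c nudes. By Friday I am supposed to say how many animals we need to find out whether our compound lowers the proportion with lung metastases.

The spreadsheet and the quote name different strains. Those photon counts only tell me how often deposits grew big enough to detect in the old host. The new mice could be affected just as often and still all read dark because their lesions are smaller. Padding the order would achieve nothing.

I will therefore score and power on histology. The precedent is a single Ewing sarcoma line, and results elsewhere are mixed, so I want about ten untreated mice first, ideally with the old strain beside them. I will resect at 0.8–1 cm³ and watch for delays in getting there.

I will image and fix every lung, then log incidence, foci and size from evenly spaced H&E sections, using a human tumor marker when unsure. I will recut negatives and narrow the spacing if I have missed anything. Imaging earns its place back only if it catches the histology-positive lungs.

For Friday, my provisional figure is 23 evaluable mice per arm to detect 60% falling to 20%, or 42 if the compound only halves incidence.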